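A hasty reader of a tracing experiment would call every unlabelled cortical neuron one that projects within the forebrain. Yet small injections aimed at neurons projecting to lower regions miss the earliest-born group, and misfiling these can reverse the apparent birth order. In general, cells that a method misses can distort conclusions about a whole population.

Exercise.

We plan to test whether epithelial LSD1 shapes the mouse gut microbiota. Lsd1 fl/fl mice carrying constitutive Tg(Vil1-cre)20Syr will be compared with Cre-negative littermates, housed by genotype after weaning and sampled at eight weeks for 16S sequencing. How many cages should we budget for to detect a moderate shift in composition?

Solution. The calculation needs an effect size, which depends on how much of the target the intervention reaches. Untouched cells go on contributing to any shared output.

Cre, like the tracer, may miss a subset. Unlike untraced neurons, missed crypts also influence the measurement by secreting into the lumen, so relabelling them cannot repair it. They would probably soften the microbial shift, and extra cages could simply buy a precise underestimate.

Settle the driver first, because Villin-Cre lines differ. This one can leave 10-40% of the epithelium LSD1-positive with no overt illness, whereas JAX 021504 can delete completely, causing poor growth and diarrhea. Findings are mixed across labs, so obtain 021504 and stain Swiss rolls from several knockouts. Proceed when positive crypts are near zero in every segment, then estimate cage numbers from a pilot with that line.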